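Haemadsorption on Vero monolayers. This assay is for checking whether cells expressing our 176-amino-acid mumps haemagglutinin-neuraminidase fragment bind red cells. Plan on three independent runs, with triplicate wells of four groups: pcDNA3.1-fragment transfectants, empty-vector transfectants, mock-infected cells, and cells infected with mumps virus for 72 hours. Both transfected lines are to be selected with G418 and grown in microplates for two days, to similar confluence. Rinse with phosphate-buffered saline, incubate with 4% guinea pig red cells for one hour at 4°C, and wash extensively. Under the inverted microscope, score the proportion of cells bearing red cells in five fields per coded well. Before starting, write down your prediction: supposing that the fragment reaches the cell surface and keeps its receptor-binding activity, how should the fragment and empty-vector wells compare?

Prediction: fragment wells should contain a clearly higher proportion of cells bearing red cells than empty-vector wells, which should be nearly bare, like the mock-infected wells. Infected wells should show strong haemadsorption.

Nonspecific sticking or incomplete washing could leave some red cells behind. To mimic binding, however, this would have to favour the fragment wells. Both lines share the same parent cells, selection, confluence and washes, and scoring is coded, so background should be similar in each. Guinea pig red cells also adhere poorly to uninfected Vero cells after extensive washing.

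The prediction stands, and a consistent excess over empty vector across the three runs would indicate binding conferred by the fragment.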